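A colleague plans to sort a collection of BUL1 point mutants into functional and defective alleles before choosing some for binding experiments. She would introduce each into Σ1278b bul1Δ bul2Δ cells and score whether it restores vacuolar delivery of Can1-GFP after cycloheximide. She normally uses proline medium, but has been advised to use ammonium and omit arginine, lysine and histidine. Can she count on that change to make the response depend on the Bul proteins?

Yes, she can. In Σ1278b grown that way, cycloheximide-induced ubiquitylation and vacuolar delivery of wild-type Can1 require Bul1/2, and Art1 is dispensable. Her usual medium could spoil the classification. Limited evidence suggests that proline-grown cells respond without any of these adaptors, which would let an inactive allele pass as functional.

She should use minimal medium at pH 6.1 and 29 °C, with 10 mM ammonium sulfate and 2–3% galactose to express the reporter from the GAL1 promoter. One hour in 3% glucose should precede three hours in 50 µg/mL cycloheximide, with untreated samples imaged in parallel. The reporter must be wild-type Can1, because E184Q responds through Art1 even here. She should also avoid plasmid selection mixes that put the three amino acids back.

Each run needs the wild-type strain and the double mutant carrying either empty vector or normal BUL1. She should switch to ammonium, score each allele against those controls, and take forward the ones that rescue less well than normal BUL1, recording the medium with each assignment.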